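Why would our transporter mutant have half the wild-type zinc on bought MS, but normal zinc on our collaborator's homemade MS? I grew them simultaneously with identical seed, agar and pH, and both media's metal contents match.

My best bet is citrate in the bought MS. Premixes can contain this chelator, which is absent from standard MS and invisible to metal analysis. It may expose a transporter mutant's zinc defect, though the mechanism is unclear.

Ask the supplier for the full composition, and grow both genotypes on homemade medium with 0, 50 and 100 µM citrate beside bought medium, matching pH and harvest age. If citrate reproduces the gap, report a citrate-dependent phenotype, keeping homemade MS as your baseline and citrate as a separate treatment.

Otherwise, check these:

1. The EDTA to iron ratio may differ. EDTA binds zinc strongly, and standard MS has about 100 µM each of EDTA and iron against 30 µM zinc, so a modest excess matters. Compare the exact recipes, including iron source and hydration states.
2. Preparation may differ. Iron precipitating during autoclaving, or light degrading Fe-EDTA, changes how much chelator is left for zinc. Ask whether they add iron afterwards, and match that.
3. Phosphate, sucrose or MES may differ. Unbuffered plates can drift apart despite the same starting pH, so check after growth and use 0.5 g/L MES in both.

To test zinc availability, grow both genotypes on homemade medium with 0, 10, 25 and 50 µM extra EDTA, and on bought medium with and without 30 µM extra zinc sulfate. If EDTA brings out the phenotype and zinc rescues it, the transporter probably matters most at low zinc.

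If nothing shifts it, remake the homemade medium to the supplier's exact formulation, then swap in your collaborator's stocks one at a time.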